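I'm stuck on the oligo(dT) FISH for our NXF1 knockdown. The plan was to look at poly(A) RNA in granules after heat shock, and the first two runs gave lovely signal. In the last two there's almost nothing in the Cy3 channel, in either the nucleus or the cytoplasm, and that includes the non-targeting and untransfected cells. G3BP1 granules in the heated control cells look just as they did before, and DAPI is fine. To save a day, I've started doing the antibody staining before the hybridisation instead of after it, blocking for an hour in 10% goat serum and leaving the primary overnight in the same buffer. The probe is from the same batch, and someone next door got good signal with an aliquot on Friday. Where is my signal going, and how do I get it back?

My best bet is RNase in the goat serum. Your RNA now sits in it overnight before meeting the probe, which would explain losing both nuclear and cytoplasmic signal while G3BP1 and DAPI survive.

Go back to hybridising first, using fresh cells, since degraded RNA can't be rescued. Fix in 4% paraformaldehyde for 10 to 15 minutes, permeabilise, hybridise and wash as before. Then stain in RNase-free PBS with 1% nuclease-free BSA, allowing an hour at room temperature for the primary and 45 minutes for the secondary. That should save you the day anyway.

If you need to stain first, use the same short, serum-free incubations with RNase inhibitor at about 0.5 to 1 U/µl. Postfix for 10 minutes before hybridising so the antibodies stay put in formamide.

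To confirm the cause, run three coverslips of untransfected cells: FISH alone, FISH after overnight serum, and FISH after the serum-free staining. If only the serum one is blank, you have your answer. If FISH alone also fails, replace your PBS, SSC and hybridisation buffer, check the formamide concentration and wash temperature, and borrow your neighbour's working probe aliquot.

Once the signal returns, nuclear poly(A) accumulation will be a handy check that the NXF1 knockdown worked.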